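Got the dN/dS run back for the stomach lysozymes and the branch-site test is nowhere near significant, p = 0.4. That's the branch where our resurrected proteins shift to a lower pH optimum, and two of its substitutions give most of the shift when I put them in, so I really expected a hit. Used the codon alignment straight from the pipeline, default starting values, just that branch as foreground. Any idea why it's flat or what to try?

Most likely nothing is wrong. The branch-site test has little power on a single branch, especially a short one, and two substitutions can change a protein's function without producing a detectable excess of nonsynonymous changes. Lysozyme's roughly 130 codons give it very little to work with, so p = 0.4 doesn't argue against adaptation or your mutagenesis.

I'd do one round of checks. Confirm that the foreground label sits on the intended branch and that the alignment is in frame, retains your two sites and has no stray paralogs. Then rerun the alternative model from starting omega values of 1.5, 3 and 10, since codeml can stall at local optima. Keep the best likelihood and compare it with the null, with foreground omega fixed at 1, using one degree of freedom. If the runs agree and the branch carries only a handful of changes, accept the result.

If your hypothesis also covers independent origins of stomach lysozymes, labelling those branches together can add power, but report it as a follow-up and avoid trying branches until one passes.

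Your effort is better spent reverting the two substitutions in the descendant and measuring replicated pH profiles at constant ionic strength, which strongly affects lysozyme's optimum. Lead with that functional evidence, report the nonsignificant test, and describe adaptation as plausible but unproven.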